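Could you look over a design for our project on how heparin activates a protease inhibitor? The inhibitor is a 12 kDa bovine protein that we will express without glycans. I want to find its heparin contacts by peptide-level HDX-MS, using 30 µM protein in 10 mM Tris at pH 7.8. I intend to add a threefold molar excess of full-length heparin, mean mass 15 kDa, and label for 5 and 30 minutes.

Cut the heparin sharply and add a 30-second time point. With a small protein in so little salt, even equimolar chains can produce apparent protection everywhere, along with poor spectra and missing peptides. You would then have no site to read. I would expect five inhibitors per chain to give better coverage and a more confined footprint, visible early in labeling.

Calculate heparin in mg/mL as protein in µM times chain mass in kDa, divided by 1000 times the protein:chain ratio. You need 0.09 mg/mL for 5:1, 0.225 mg/mL for 2:1 and 0.45 mg/mL for 1:1.

Experience with this effect is mixed from lab to lab, so run all three in replicate beside heparin-free inhibitor, comparing coverage and 30-second uptake. Include a control that gets the 1:1 dose only at the quench. Poorer data there reveal interference after labeling, which removing heparin before digestion may relieve.

If nothing is protected, confirm binding in your labeling buffer by a size-exclusion shift before raising the dose. Keep 1:1 if it gives local protection with good coverage, and otherwise build the study around 5:1.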